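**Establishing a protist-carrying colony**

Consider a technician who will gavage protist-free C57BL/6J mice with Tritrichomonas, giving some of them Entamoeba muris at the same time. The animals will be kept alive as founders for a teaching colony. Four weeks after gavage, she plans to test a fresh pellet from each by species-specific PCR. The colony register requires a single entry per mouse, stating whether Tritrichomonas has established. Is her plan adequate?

The right sample depends on the claim it must support. Feces mislead when they are used to argue that singly infected and co-infected mice carry equal amounts of Tritrichomonas. Four weeks after simultaneous infection in this strain, the amoeba lowers cecal copies without lowering fecal ones, and ileal tuft cell transcripts follow the cecal burden. Anyone interpreting those transcripts therefore needs cecal contents.

The register, however, asks only whether the protist is present. A specific positive result weeks after gavage shows colonization, whether the cecal population is large or modest. No comparison of abundance or host response rests on the answer.

The technician should collect each pellet into its own tube with clean forceps, extract the DNA and run the Tritrichomonas assay. A known positive sample shows that the reaction works, while an extraction blank and a no-template control reveal contamination. An unexpected negative is worth repeating on a fresh pellet.

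She should proceed with fecal PCR, enter the positive animals as colonized and keep her founders alive.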